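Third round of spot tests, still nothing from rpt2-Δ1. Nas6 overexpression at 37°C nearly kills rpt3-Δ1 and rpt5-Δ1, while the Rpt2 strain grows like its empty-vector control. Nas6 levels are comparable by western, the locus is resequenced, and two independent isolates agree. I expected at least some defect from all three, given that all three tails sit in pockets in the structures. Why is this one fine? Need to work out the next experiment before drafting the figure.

Most likely removing one residue hasn't fully disabled the Rpt2 tail, perhaps because its HbYX tyrosine still contacts the pocket. Make rpt2-Δ3, which lacks the whole motif but is viable and leaves enough 26S to assay, and repeat the Nas6 challenge. Expect a milder effect than with Rpt3 or Rpt5, since tails that all occupy pockets needn't supply equal binding energy. Your controls are sufficient, so I'd stop repeating the Δ1 spots.

While you build it, run native gels on wild type, rpt2-Δ1 and rpt3-Δ1, each with vector or Nas6, after about four to six hours at 37°C. Keep 1 mM ATP and 5 mM MgCl2 in the lysis and running buffers. Do a Suc-LLVY-AMC overlay before and after adding 0.02% SDS, and blot for core and a base subunit. Add rpt2-Δ3 when it's ready. That should help separate three possibilities, in order of likelihood:

1. The Δ1 tail retains useful contacts. Its gel will look near normal, while rpt2-Δ3 loses doubly capped proteasomes and gains free 19S with Nas6.

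2. The tail matters little for attachment under your conditions. The capped fraction will stay near wild type in both Rpt2 mutants while falling in rpt3-Δ1. Low activity per capped particle that recovers with SDS would point to a gating role.

3. Attachment is weaker in rpt2-Δ1, but enough 26S remains for growth. You would see more free core, possibly with more total proteasome through Rpn4 compensation. Confirm with a salt challenge, or cross in rpn4Δ and dissect tetrads, since the double may be sick.

If both the gel and longer truncation look normal, cross rpt2-Δ3 to rpt3-Δ1 and rpt5-Δ1. A synthetic defect would reveal a contribution normally covered by the other tails.

Keep Rpt2 in the figure, ideally with both alleles and the native gel beside the spots, because Δ1 alone could be misread as showing that the tail is dispensable. For now, say that rpt2-Δ1 does not sensitize growth to excess Nas6, and leave claims about binding until you have the gel and the Δ3 result.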